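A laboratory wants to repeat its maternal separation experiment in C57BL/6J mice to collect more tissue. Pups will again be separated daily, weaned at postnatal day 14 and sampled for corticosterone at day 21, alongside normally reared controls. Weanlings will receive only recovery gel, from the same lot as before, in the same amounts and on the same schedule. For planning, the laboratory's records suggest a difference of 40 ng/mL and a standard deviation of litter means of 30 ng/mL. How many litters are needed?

An earlier effect size is a reasonable starting point when the conditions that produced it are preserved. In early weaning work, those conditions include the food. Recovery gels that are low in protein and lack vitamins can lower weight and raise corticosterone, whereas moistened complete chow can leave both near control values. An estimate obtained on gel therefore cannot be carried over to chow, even at a discount.

Here the gel, lot, amount and schedule are unchanged, and neither cohort has access to chow after weaning. The laboratory can use its own estimate in the ordinary way, with no need for a pilot comparing diets.

For 80% power at a two-sided α of 0.05, the number of litters per group is approximately 16 × (SD/difference)². This gives 16 × (30/40)² = 9 separated litters and nine control litters. Allow a few extra for losses and uncertainty in the estimate, and analyze litter means, since littermates are not independent. Keep humane endpoints that cover failure to grow, and describe the model as combined separation and nutritional stress.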